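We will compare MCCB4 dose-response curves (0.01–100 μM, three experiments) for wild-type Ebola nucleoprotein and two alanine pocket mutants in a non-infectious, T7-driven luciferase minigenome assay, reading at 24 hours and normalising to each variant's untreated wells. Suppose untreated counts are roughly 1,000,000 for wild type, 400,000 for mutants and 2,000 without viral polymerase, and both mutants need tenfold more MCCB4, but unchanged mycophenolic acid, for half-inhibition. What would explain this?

Inside a transfected cell, T7 polymerase makes the minigenome RNA, newly translated nucleoprotein coats it, and the viral polymerase uses that template to produce luciferase messages. Over the following hours, MCCB4 encounters a continually renewed supply of nucleoprotein. If it occupies the pocket, removing contacting side chains would weaken binding, so more compound would be needed to interrupt this process.

A cell making mutant nucleoprotein also has a less productive system, and that alone might alter its drug response. For example, wild-type and mutant systems could differ in spare capacity, or their accumulated luciferase could approach a plateau at different times. However, the output differs only 2.5-fold, and a weakened system would usually be easier to inhibit. A general kinetic effect large enough to cause a tenfold shift should also move the mycophenolic acid curve, since that drug restricts the same RNA synthesis by depleting GTP. Its unchanged potency makes this explanation unlikely. Nor is the mutant signal near the floor: background is only 0.5% of untreated counts, and half-inhibition leaves about 100 times background.

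A cell spending many hours near 100 μM compound might become sick, or its T7 polymerase or luciferase might be inhibited directly. Those effects would be shared by all three variants, so they would tend to bring the curves together. Toxicity could set the mutants' apparent half-inhibition point and hide a larger shift, which a parallel viability reading would reveal, but it would not explain the greater sensitivity of wild type.

The likeliest explanation is that MCCB4 acts on nucleoprotein through this pocket, and that both substitutions weaken its binding while retaining about 40% of normal activity. The result is good evidence of on-target action. The tenfold shift measures cellular potency, so a binding assay would be needed to quantify the affinity change itself.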